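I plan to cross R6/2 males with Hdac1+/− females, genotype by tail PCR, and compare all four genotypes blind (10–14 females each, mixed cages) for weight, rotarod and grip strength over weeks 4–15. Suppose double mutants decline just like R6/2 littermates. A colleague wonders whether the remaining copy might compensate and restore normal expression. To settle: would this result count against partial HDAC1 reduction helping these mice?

I start with what these measurements respond to. Weight, rotarod and grip strength report the animal's condition, and tail PCR reports that one allele is disrupted. None tells me how much HDAC1 is in the brain. If the protein fell and that didn't help, the double mutants would match their R6/2 littermates. If the protein never fell, I would see exactly the same thing.

So how plausible is the colleague's concern? Losing one copy of many genes roughly halves the product, but HDAC1 is under feedback control. It represses its own promoter, so a fall in activity raises output from the surviving allele, and its protein level is also buffered through its partner complexes. Heterozygotes can therefore have near-normal HDAC1. Compensation needn't be perfect to matter, since turning an intended 50% reduction into roughly 10–20% could leave any benefit too small to see with 10–14 mice per group. For this gene, I consider that likely.

I also wonder about HDAC2, which shares those complexes and tends to rise when HDAC1 is lost. It could conceal a real reduction functionally. That is a secondary issue, because it would still leave a valid test of selectively lowering HDAC1, though not of lowering their combined activity. The non-transgenic heterozygotes cannot resolve either question by looking healthy, as they would probably do so with or without compensation.

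I would not count this result, by itself, against partial HDAC1 reduction. It would show that removing one allele doesn't help, quite likely because the protein barely changed. Before the full study, I would measure Hdac1 mRNA and especially protein, alongside HDAC2, in striatum and cortex from all four genotypes. If HDAC1 is substantially reduced in the double mutants, the null result counts against a sizeable benefit at that reduction. If it is near normal, I would use conditional deletion or a verified knockdown instead.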